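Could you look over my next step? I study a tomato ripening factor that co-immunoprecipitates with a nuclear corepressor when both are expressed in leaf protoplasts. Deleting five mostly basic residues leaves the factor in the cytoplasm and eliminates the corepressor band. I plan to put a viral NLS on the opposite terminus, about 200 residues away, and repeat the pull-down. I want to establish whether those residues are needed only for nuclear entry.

A restored band would leave that open, because even a distant NLS might replace your basic motif in binding. Work from the intact factor, with nothing added. Align the motif to the classical four-residue monopartite core and mutate only position three, which importin needs least, once to alanine and once more conservatively. Confirm nuclear localization in protoplasts, then run the co-IP beside wild type and the deletion. If a nuclear mutant loses the corepressor, the motif is implicated beyond entry. If association persists, the other basic residues could still serve both purposes.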